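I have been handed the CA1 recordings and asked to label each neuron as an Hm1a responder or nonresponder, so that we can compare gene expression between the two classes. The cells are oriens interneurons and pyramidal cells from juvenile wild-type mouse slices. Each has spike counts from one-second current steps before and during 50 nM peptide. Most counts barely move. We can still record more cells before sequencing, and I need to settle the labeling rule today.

Everything downstream depends on these labels, and flat counts cannot justify "nonresponder." Somatic steps probably bypass dendritic amplification of synaptic input. I need new recordings with synaptic drive near threshold, where a few millivolts turn failures into spikes.

I will hold cells near −60 mV in whole-cell current clamp, with at most 50 pA and no synaptic blockers. Angled parasagittal slices should help preserve the relay from Schaffer collaterals through pyramidal cells to oriens interneurons. For each cell, I will adjust Schaffer stimulation until ten shocks at 1 Hz give four to six spikes. Then I will add Hm1a and repeat at exactly that intensity. The probability change is my outcome. I expect increases in both cell types, so pyramidal cells cannot be my negative class.

Afterward I will restore 50% firing and divide the new intensity by the old, expecting a ratio below one. I will compare thresholds at matched probability, where dV/dt reaches 10 mV/ms, and check them with 10 ms somatic pulses at rheobase.

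Are ten trials enough for a label? With n independent trials per condition and probabilities p1 before and p2 after, the standard error of the change is sqrt[(p1(1−p1) + p2(1−p2))/n]. Ten give about 0.22, too noisy for an effect of roughly 0.3. Fifty give about 0.10. I will collect fifty and require a rise exceeding both two standard errors and the range in time-matched vehicle recordings. That rule is unvalidated, so I should see how often it flags separate vehicle cells.

I will also follow the fiber volley and field EPSP slope, since the drug might change the input. Even a secure label will not measure NaV1.1 abundance, because NaV1.2, NaV1.3 or upstream neurons could contribute. Sequencing should wait for the new recordings.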